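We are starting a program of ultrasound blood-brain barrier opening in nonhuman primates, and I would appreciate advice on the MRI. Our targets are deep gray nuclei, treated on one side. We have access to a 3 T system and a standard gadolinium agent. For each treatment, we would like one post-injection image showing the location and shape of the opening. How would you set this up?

Build the protocol around T1-weighted 3D variable-flip-angle turbo spin echo, which Siemens calls T1-SPACE. You face two obstacles: normal tissue contrast can camouflage a weak leak, and circulating agent can mimic one. Replacing MPRAGE with FLASH deals with the first alone. SPACE helps with the second too, because blood loses signal as it flows during the readout.

Take your structural MPRAGE before giving 0.1 mmol/kg of contrast. Then run the vendor's T1 version of SPACE with 0.5 mm isotropic voxels, a repetition time of 700 ms and an echo time of about 6.4 ms. Scan repeatedly in a pilot to select the delay, and standardize both sonication-to-injection and injection-to-scan times.

Overlay the result on the structural image and delineate enhancement wherever the beam passed. Check for dark major vessels, use the untreated side as your reference, and rule out choroid plexus and slow veins in orthogonal views.

Success has varied between groups, so verify the benefit locally. Add a gradient echo early on, switch the order each session, and see which gives better contrast-to-noise.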